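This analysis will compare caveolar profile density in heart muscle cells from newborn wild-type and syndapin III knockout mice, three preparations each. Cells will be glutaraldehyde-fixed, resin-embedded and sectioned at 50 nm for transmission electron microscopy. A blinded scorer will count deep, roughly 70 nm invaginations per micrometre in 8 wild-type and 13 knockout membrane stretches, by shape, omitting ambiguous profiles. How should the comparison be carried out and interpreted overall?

Let's start with a living heart muscle cell as the fixative arrives. Glutaraldehyde crosslinks its proteins over seconds to minutes, while its lipids remain mobile for longer. Could caveolae form or change shape during that interval? Their necks and curvature may shift somewhat, but these are protein-coated structures that generally survive aldehyde fixation well. To create a false difference, fixation would have to add or erase a substantial fraction in one genotype specifically. With matched handling and buffer osmolarity, avoiding swelling that flattens caveolae, that is unlikely.

Next we slice the cell. A 50 nm section catches only part of a 70 nm bulb and often misses its neck, so omitting ambiguous profiles undercounts caveolae. If their sizes are similar, both genotypes lose a similar fraction. Patchy sampling could obscure a modest change, but is unlikely to produce a large difference that recurs across preparations. Having 8 stretches against 13 introduces no bias once we account for length.

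So we can proceed as planned. We divide counts by traced membrane length, obtain a density for each preparation, and compare three with three, showing the individual stretches and reporting the knockout-to-wild-type ratio with its uncertainty. Since syndapin III helps shape caveolar membranes, we expect a lower density in the knockout. A consistent reduction would support a role in forming or maintaining deeply invaginated caveolae. It would not show that caveolin has left the membrane, because flattened caveolin domains escape a count based on shape.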